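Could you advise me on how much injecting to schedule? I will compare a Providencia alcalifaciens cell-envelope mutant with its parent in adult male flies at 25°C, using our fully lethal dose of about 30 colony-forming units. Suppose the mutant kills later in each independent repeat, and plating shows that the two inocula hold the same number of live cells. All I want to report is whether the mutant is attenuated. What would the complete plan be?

A survival curve records when each fly dies after a given inoculum, so two strains can both kill every fly and still give clearly different curves. A reproducible delay at equal viable counts is attenuation.

A fully lethal dose becomes a problem when the curves overlap and someone concludes that the gene is dispensable. In your system, a mutant can be indistinguishable from wild type at about 30 CFU while killing later and less often at about 10. A negative result therefore calls for a second comparison where a few wild-type-infected flies survive.

You are describing curves that already separate, repeatedly, with live counts matched. A lower dose might tell you more about the size of the defect, but you do not need it to show that there is one. Use the standard design.

1. Grow both strains under identical conditions and assign males of the same age to groups at random.
2. Inject over 50 flies per strain at about 30 CFU in one session, along with a buffer control.
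3. Plate both inocula in every repeat, as you intend, and report the counts.
4. Record deaths every 2–6 hours for about four days. Daily checks could miss a short delay.
5. Plot Kaplan–Meier curves and compare them by log-rank test, stratified by repeat. Give each strain's median survival so that readers can see how large the delay is.
6. If you later want to attribute the delay to the gene itself, restore an intact copy and check that normal killing returns.

Schedule only the 30 CFU injections. If the delay recurs as you suppose, report the mutant as attenuated, with slower killing at that dose.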